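Why might a healthy specimen score as a sick one? Bacterial products in the colon wall indicate gut leakage in rhesus macaques. Healthy green monkeys carry high levels behind an intact lining, possibly because their immune cells store them, so the macaque standard wrongly declares them ill.

An untreated tumour spheroid can likewise look more stressed than a drugged one, if total LysoTracker Deep Red fluorescence is read as stress. The total actually follows the quantity of viable tissue. In both cases, an ordinary characteristic inflates the index.

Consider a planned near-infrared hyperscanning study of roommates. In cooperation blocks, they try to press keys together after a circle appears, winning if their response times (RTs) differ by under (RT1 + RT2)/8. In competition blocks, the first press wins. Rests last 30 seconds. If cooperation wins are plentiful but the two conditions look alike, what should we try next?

Success here is inferred from an index that ordinary behaviour can raise, making those who behave that way seem gifted. Like stored bacterial products or extra tissue, naturally similar reaction speeds add to the reading. Both blocks might really be races, and we would wrongly decide that cooperation has no distinctive signature.

The conventional margin can reward two people who just react flat out. Experience varies among laboratories, so first check whether artificial pairings win as often as real ones. Then try tapering the margin: for RTs under 1.6 s, enter (exp(RT) − 1)/2.5, in seconds, into the sum, while retaining the raw gap. Say, "The task is harder if you respond fast," without giving the formula or breakpoint. Pilot again to see whether coordinators now beat racers.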